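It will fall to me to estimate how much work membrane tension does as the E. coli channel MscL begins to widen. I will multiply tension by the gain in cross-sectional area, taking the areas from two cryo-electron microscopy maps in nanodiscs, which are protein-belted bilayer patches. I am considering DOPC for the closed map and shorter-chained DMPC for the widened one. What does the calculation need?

Nanodisc maps of E. coli MscL show closed channels in both DOPC and DMPC, whereas long, saturated DSPC gives flattened, partly expanded ones. My proposed pair would subtract one closed area from another and yield almost no work.

I will keep DOPC, replace DMPC with DSPC and assemble both in parallel. Short imaging sessions will let me compare averaged side views. Once only DSPC shows flattening, I will collect extensively, separate its differently expanded classes and calculate the work for each, reporting it as the work of partial expansion.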